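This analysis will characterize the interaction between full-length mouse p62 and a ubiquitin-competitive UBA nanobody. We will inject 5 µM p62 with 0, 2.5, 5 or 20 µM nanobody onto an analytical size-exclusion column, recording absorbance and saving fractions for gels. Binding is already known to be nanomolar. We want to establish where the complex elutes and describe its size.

Each trace reflects both bound mass and assembly state. A UBA binder can dismantle p62 oligomers despite intact PB1 domains, so analyzing only the void could miss the complex.

We will include binder alone and assembly-defective p62 K7A/D69A, then quantify full-length p62 across all fractions. Dose-dependent transfer to the mutant's position or slightly earlier will indicate disassembly, subject to negative-stain confirmation, without proving monomers. Only one nanobody provides precedent, so preserved assembly remains possible. If ours disrupts, we will report that degraders built from it may work only on densely clustered targets.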